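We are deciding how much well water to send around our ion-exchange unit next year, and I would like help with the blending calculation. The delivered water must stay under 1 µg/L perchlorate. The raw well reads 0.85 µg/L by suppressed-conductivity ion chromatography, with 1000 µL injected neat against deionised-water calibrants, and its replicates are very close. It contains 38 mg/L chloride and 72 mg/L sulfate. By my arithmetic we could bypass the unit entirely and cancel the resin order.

Keep the resin order until mass spectrometry or matrix-matched calibration confirms that well. At this injection volume, everyday anions can spoil perchlorate's peak and hide a third to a half of it, however close the replicates.

Findings differ among labs, so measure your loss. Add 1 µg/L to comparable perchlorate-free water, inject 1000 µL, and divide its response by the matching calibrant's. Then divide 0.85 by that recovery. A 60% recovery would imply about 1.4 µg/L, capping bypass near 70% before any safety margin, even with perchlorate-free treated water.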